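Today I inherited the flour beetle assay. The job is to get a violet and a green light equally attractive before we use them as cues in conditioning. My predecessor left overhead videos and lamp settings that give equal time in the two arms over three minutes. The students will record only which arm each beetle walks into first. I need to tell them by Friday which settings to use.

Equal time only means that the fraction entering multiplied by mean stay is roughly equal. If one colour holds beetles longer, it has probably been dimmed until it loses first choices. UV behaves that way in bees, but I cannot assume anything about beetles. I'll extract first entries and plot occupancy each second, watching for crossing curves. Since the students score entry, I'll test several ratios, fit the fraction choosing violet first against log ratio, and take the 0.5 point. Fresh beetles must then confirm it within a preset margin.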